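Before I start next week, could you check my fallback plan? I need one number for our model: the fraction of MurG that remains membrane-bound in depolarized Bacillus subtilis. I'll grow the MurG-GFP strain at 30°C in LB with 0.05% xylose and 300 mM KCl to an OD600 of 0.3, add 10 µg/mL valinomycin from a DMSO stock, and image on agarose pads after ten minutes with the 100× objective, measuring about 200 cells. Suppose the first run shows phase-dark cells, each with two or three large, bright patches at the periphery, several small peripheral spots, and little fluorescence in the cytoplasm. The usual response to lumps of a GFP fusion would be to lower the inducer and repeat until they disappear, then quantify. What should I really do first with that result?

Lowering the inducer makes sense if the patches are aggregates caused by excess fusion protein. That is possible, but the description does not establish it. Large inclusion bodies are often refractile and tend to lie at the poles or between nucleoids, whereas these cells are phase-dark, with both large and small signals at the periphery. Small aggregates could escape phase contrast, so this weakens the explanation without excluding it. Gross lysis is also unlikely, since emptied cells lose phase density.

More importantly, these cells have been seen only after treatment. Valinomycin with high external potassium collapses the membrane potential, and depolarization in B. subtilis can disturb MreB and reorganize lipids into fluid domains that collect peripheral membrane proteins. MurG associates with such fluid regions. The patches could therefore be membrane-bound MurG that has moved sideways, or MurG on locally folded membrane. The dim cytoplasm fits either reading and gives little sign of wholesale release.

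That distinction determines the number. If the patches are on the membrane, excluding them would underestimate binding, while counting true aggregates would overestimate it. Reducing xylose until they vanish would not settle the matter, because it could simply push real clusters below detection or change the partitioning being measured. What separates the explanations is whether the patches precede depolarization and whether they coincide with membrane.

The first step should therefore be to keep xylose at 0.05%, split one culture into valinomycin and matched DMSO samples, and image both at ten minutes with a membrane stain such as Nile red. The pads should contain the same KCl and respective treatment, to limit the risk of recovery during imaging. Patches that appear only with valinomycin and coincide with membrane stain should be counted as membrane-associated when integrating fluorescence. Lowering the inducer is warranted only if comparable lumps, without matching membrane signal, are already present in the control. Redistribution on the membrane is the more likely explanation, held with moderate confidence until that comparison is made.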